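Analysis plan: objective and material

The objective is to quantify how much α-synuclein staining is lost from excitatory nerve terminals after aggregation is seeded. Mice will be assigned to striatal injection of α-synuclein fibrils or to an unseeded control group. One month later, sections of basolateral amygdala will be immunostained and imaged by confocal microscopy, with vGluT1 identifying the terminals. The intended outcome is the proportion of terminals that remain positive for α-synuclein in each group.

All outcomes will be measured with two antibodies, Syn1 against residues 91–99 and Syn9027 against residues 130–140. In mouse basolateral amygdala one month after striatal seeding, Syn1 labels about a quarter of vGluT1 terminals and Syn9027 about three quarters, while mean intensity falls by a third or slightly more with each. A single positive fraction would therefore reflect the choice of reagent.

The following procedure will be run first on a few animals per group, before the size of any fall is interpreted.

1. Adjacent sections will be stained in one run, each for vGluT1 and one antibody. Negative controls will be included, using knockout tissue if available.
2. Terminals will be selected on vGluT1 alone, and their density counted to check for terminal loss. Background-subtracted α-synuclein intensity will be measured in 20 per image.
3. Positive fractions will be scored with each antibody's cutoff fixed across groups. Values will be averaged within animals, and percent intensity loss calculated as 100 × (1 − seeded mean / unseeded mean).
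4. Each terminal's intensity will be divided by the unseeded mean for its antibody. The scaled distributions will be compared at several identical cutoffs above background.

A gap that closes at matched cutoffs will be attributed to scoring, and conclusions will rest on intensity. A persistent gap will prompt a trial of antigen retrieval, a treatment that can expose hidden binding sites. Greater Syn1 recovery in seeded than in unseeded tissue will be taken as pointing to masking. Otherwise, no cause will be assigned.

A co-investigator asks, "Are we certain these steps will make the two counts agree?"

We are not. Neither matched cutoffs nor retrieval is an established way of reconciling them. The steps will still show how strongly our conclusion depends on antibody and scoring. Whatever the outcome, we will publish intensity and positive fraction for both antibodies, and describe no terminal as empty on the evidence of one.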